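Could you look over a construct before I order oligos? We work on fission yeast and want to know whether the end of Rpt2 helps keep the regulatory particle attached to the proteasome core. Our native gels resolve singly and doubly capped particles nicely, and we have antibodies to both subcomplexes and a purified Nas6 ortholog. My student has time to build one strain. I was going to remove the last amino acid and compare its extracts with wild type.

Have your student remove the last three amino acids. Taking off one displaces the terminal carboxylate, which sounds sufficient, but it can leave a tail's contribution hidden. In budding yeast, that change makes Rpt3 and Rpt5 mutants sensitive to Nas6, yet Rpt2 shows an effect only with its entire HbYX motif removed. If your single strain lacked one residue and looked normal, you could not interpret it.

1. Confirm that your Rpt2 ends in an HbYX motif, place the stop immediately before it, and sequence the edited locus.
2. Check growth and 26S abundance. The equivalent budding yeast mutant is viable and supplies enough material, but neither that nor the three-residue rule is established in your species. Making the allele in a diploid and dissecting tetrads will settle viability.
3. Lyse mutant and wild type in buffer containing 1 mM ATP and 5 mM magnesium chloride.
4. Treat aliquots with 0, 0.1 and 1 µM Nas6. Comparing untreated extracts is insufficient because loosened particles can remain assembled. Budding yeast wild type withstands 10 µM, but find your own wild type's tolerance before increasing the dose.
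5. Run native gels and probe with both antibodies. Score a fall in doubly capped particles accompanied by a rise in free regulatory particle, against each strain's zero-dose lane. Do not rely on peptidase overlays, since the mutation may also affect gate opening.
6. Preincubate a parallel aliquot with ATPγS, which should block dissociation. If you can borrow an Rpt3 or Rpt5 tail mutant, use it to check that the challenge works in your organism.

Be prepared for a modest shift, as Rpt2 is the weakest responder of the three in budding yeast. A response confined to the mutant would support a stabilizing role. No response would still leave normal docking unproven, but leftover motif residues could no longer be the reason.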